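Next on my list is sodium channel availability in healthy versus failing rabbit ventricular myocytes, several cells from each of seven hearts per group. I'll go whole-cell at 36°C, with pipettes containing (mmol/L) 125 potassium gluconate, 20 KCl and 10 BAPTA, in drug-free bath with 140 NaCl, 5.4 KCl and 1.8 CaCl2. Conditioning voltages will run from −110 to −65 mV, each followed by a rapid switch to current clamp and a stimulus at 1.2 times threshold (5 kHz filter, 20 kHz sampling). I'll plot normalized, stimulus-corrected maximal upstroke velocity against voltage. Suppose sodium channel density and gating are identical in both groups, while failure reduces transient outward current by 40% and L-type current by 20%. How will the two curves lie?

Upstroke velocity became an index of sodium availability in fast-conducting cardiac tissue such as Purkinje fibres. It relies on sodium current dominating the net current at the steepest part of the upstroke. Your rabbit ventricular cells, at 36°C in normal sodium, have that property. The index is not perfectly linear with conductance, but identical channels give both groups the same distortion.

The main question is whether the remodelled currents intrude. An upstroke of roughly 300 V/s corresponds to 300 pA/pF. Transient outward and L-type currents activate more slowly and probably contribute only a few pA/pF at that instant, so reductions of 40% and 20% change the total by around a percent or less, in opposing directions. They would matter with sodium channels almost completely inactivated, but at −65 mV you should generally still have a sodium-driven upstroke of at least tens of volts per second.

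The other concern is that availability can change between releasing the clamp and firing, particularly with a stimulus only 1.2 times threshold. To separate the curves, that approach to threshold would have to differ systematically between groups. Both altered currents are largely closed below sodium threshold, and scaling the stimulus to each cell's threshold largely accommodates differences in cell size, so I would expect little bias.

Your two normalized curves should essentially superimpose, with a plateau near −110 to −100 mV and the same decline towards −65 mV. Any small discrepancy should be confined to the most depolarized points, without a meaningful change in midpoint or slope.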